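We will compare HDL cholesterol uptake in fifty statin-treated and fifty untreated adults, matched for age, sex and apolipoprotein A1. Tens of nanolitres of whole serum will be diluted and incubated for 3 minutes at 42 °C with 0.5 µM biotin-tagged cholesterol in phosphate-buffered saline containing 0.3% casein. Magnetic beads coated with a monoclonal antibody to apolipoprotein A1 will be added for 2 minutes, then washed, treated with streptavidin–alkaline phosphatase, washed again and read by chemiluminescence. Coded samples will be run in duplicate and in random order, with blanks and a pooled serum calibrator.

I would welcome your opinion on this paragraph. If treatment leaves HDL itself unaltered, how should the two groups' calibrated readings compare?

Let's trace where the probe can go. Statins lower LDL, and we are using whole serum, so less competition from LDL and VLDL could leave more probe for HDL in the treated group. For that to matter, those particles must control a substantial share of the available probe.

Suppose we have 30 nL of serum in 100 µL. That gives roughly 0.1–0.2 µg of LDL and VLDL against 300 µg of casein, which also binds hydrophobic molecules and should act as a reservoir. Lipoproteins bind sterol better per unit mass, but with that excess and only three minutes, a statin-sized drop should change the supply to HDL only slightly.

Could LDL instead carry probe onto the beads? It essentially lacks apolipoprotein A1, VLDL has very little, and we block with casein and wash twice. Carryover should be small beside the specifically captured HDL.

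With apolipoprotein A1 matched and HDL unaltered, we should expect about equal calibrated readings, a treated-to-untreated ratio near one. The design is sound without depleting apolipoprotein B particles. We would just add the final serum dilution and reaction volume to the paragraph.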